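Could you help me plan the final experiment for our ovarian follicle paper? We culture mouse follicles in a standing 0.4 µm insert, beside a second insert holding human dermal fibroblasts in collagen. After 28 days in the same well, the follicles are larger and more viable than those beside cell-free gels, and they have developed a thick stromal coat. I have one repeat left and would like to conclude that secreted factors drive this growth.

First establish whose cells make up that coat. Fibroblasts can reach a neighboring insert in about three weeks despite fine membranes, wrapping healthy specimens in cells and matrix. That would inflate your diameters and undermine the secretion claim. The evidence is qualitative and differs between labs, so test it in your wells.

1. Most importantly, stain sectioned follicles, coat included, for a human-specific nuclear antigen. Use the fibroblast gel as the positive control and unexposed follicles as the negative. Spindle shape and collagen I cannot establish origin.
2. Add wells pairing the gel with an empty insert. Cells there demonstrate crossover, although a clean blank cannot clear the follicle wells.
3. Inspect floors, insert walls and follicles weekly, noting whether growth precedes any arrivals.
4. At harvest, photograph before rinsing, then stain both membrane faces and the floor for nuclei.
5. Report the fraction of wells with crossover, and calculate the effect with and without them.
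6. Give separate follicles filtered conditioned medium. A benefit supports contact independence, while failure could reflect unstable factors or a need for two-way signaling.

Without verified separation, write that co-culture improved growth and contact was not excluded.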